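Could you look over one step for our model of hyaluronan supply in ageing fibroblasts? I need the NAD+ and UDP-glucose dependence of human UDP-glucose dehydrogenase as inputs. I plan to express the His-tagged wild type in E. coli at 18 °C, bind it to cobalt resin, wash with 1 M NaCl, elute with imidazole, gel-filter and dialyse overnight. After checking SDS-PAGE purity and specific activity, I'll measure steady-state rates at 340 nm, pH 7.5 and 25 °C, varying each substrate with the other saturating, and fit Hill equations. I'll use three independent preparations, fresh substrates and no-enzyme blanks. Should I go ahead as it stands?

Because these curves will become model inputs, their shapes need to belong to the enzyme itself. The optical side looks sound: NADH reports cleanly at 340 nm, and your blanks cover drift, provided you count two NADH per UDP-glucuronate. Human UGDH can show a lag as it changes conformation, but measuring the steady-state portion deals with that. Working at 25 °C will affect absolute rates, which is an ordinary, declarable limitation for a fibroblast model.

What holds my attention is what the protein might bring with it. UGDH binds its feedback inhibitor, UDP-xylose, tightly and closes into an inactive hexamer around it. E. coli is not expected to supply that sugar, but its ArnA enzyme makes a close relative, UDP-4-keto-xylose, from UDP-glucuronate. That is your enzyme's product, so overexpression could encourage the host to make a ligand that then occupies some of the sites.

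Salt washing, gel filtration and dialysis would remove a loosely held nucleotide, but one enclosed in a closed conformation may survive all three. SDS-PAGE would miss it, the blanks would lack it, and three preparations from the same host could agree beautifully. Specific activity at saturating substrate could also look normal, because UDP-glucose competes the inhibitor off. At lower concentrations, a mixture of occupied and free subunits could distort the apparent affinities and Hill coefficients, which are exactly the numbers you want. Dilution into the cuvette might release enough to make this harmless, but I would not assume so.

I would go ahead with one change: while the enzyme is on the cobalt resin, incubate and wash it with UDP-glucose and NAD+ to displace any bound inhibitor, then continue your purification. Before collecting full curves, denature an aliquot of the first preparation and check the supernatant for UDP-sugars by LC-MS. Carryover is a plausible risk rather than an established fault in your protein, but it is cheap to exclude now and would be hard to recognise from the fits.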